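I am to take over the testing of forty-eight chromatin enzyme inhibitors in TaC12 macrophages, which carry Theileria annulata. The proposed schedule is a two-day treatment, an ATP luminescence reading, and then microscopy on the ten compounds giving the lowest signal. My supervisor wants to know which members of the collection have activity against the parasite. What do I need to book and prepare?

The step I have to change is the shortlist. ATP will mostly tell me about the macrophages, so choosing the dimmest wells assumes that they suffer whenever their parasites decline. That holds for buparvaquone. Yet MC2646 at 1 µM reduces the load about as much, and infected macrophages go on growing normally. Perhaps the leftover parasites are enough to support them, though that idea is untested. Either way, a compound like that would never reach my microscope.

So all forty-eight need imaging. I will dose at 10 µM for 48 hours and put vehicle and 50 ng/mL buparvaquone on each plate. I need DAPI for DNA, anti-H3K18me1 for parasite nuclei, and 30 fields per condition. My score will be parasite nuclei divided by host cells, compared with vehicle, with host numbers recorded alongside. If buparvaquone leaves that score unchanged, I will rerun the plate.

I will describe hits as reducing load, since staining cannot tell me whether the remaining parasites are alive. I am booking microscope time for the entire collection.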